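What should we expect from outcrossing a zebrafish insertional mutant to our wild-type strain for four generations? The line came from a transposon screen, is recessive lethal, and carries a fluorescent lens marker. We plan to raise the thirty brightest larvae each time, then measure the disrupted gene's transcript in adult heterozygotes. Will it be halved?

**Best answer:** You're choosing parents by the strength of a label, which depends on its location and copy number. If a line holds several copies, breeding separates them, and the strongest needn't be the one you want. Your brightest fish could therefore end up lacking the mutation, and you'd credit their transcript level to it.

For your fish that's only a suspicion, drawn from one mini-white fly stock. Backcrossing jeb[k05644] separates the true, orange-eyed allele from a red-eyed second insertion, both homozygous lethal. True heterozygotes have only about a quarter less transcript, while the wrong line has about a third more, for unknown reasons. So don't count on halving, or on a wrong line looking normal.

Raise every brightness class separately, including the dimmest. Test fin clips by PCR across the transposon–gene junction, breed from positives until carriers give one class, and genotype again before measuring RNA.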